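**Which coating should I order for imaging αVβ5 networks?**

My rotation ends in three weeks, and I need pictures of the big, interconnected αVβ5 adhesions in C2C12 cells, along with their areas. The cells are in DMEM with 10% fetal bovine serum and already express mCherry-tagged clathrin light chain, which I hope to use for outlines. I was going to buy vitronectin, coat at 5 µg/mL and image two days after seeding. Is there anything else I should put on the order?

**Best answer:** Order rat-tail collagen I and plate on it in fibrillar form. Bring it to pH 7.4 on ice, smear a very thin layer over cold glass, and let it set for 30 minutes at 37 °C. Keep it wet, seed, and fix at 48–72 hours. Although vitronectin binds αVβ5, expect to wait around ten days for large networks on it. That gap isn't well quantified, so try both side by side. Also get αV and stonin1 antibodies for your outlines. Networks are mostly clathrin-free, so treat mCherry as a separate plaque measurement.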